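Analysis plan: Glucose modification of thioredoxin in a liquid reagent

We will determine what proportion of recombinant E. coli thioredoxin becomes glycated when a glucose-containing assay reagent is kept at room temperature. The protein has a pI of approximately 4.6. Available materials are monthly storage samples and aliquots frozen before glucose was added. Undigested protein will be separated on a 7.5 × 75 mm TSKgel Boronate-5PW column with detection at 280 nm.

Loading conditions will be fixed before any time point is quantified. The conventional 250 mM ammonium acetate with magnesium will not be the default, because it can retain unmodified acidic protein that would be scored as glycated.

1. All samples will undergo size exclusion to remove free sugar.
2. The frozen reference and oldest sample will be injected repeatedly in 100 mM ammonium acetate, pH 8.6, with no other salts, and then at higher and lower concentrations. We will select the level giving minimal reference binding with acceptable repeatability.
3. Runs at 0.8 mL/min and 40 °C will comprise 6 minutes of loading, 10 minutes with 400 mM sorbitol added, 5 minutes of 100 mM acetic acid, and re-equilibration. A stronger sorbitol step will test completeness of elution.
4. Apparent glycation will be calculated from blank-corrected areas as bound/(bound + flow-through) and tabulated beside the reference value.

Because the starting conditions derive from one fungal enzyme, intact mass spectrometry will check for retained unglycated species and escaped glucose adducts (+162 Da). Only substantial escape will justify more salt.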